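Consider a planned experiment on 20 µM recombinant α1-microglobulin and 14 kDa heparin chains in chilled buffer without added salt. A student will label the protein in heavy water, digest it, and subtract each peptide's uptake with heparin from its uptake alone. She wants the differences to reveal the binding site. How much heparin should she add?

A saturated sample could misidentify the whole protein as the site. Subtraction locates binding only when peptides remain detectable and some stay unchanged. Equimolar heparin can defeat both requirements, so reduce it to one chain per five proteins: 20/5 = 4 µM, or 0.056 mg/mL. Label for 30 seconds.

Because outcomes vary by laboratory, compare 5:1, 2:1 and 1:1 protein:heparin with protein alone. If 1:1 shows protection and meets both requirements, keep conventional dosing. If it fails either, map at 5:1.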